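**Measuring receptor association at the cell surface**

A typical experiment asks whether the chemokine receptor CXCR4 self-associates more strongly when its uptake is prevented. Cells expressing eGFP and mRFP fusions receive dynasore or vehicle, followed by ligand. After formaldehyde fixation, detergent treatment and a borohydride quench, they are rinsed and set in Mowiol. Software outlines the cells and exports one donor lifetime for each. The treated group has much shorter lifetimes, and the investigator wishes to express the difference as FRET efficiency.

The inhibitor in this protocol is itself a fluorophore. Dynasore emits across the donor and acceptor channels and may persist through all these processing steps, diffusing into the Mowiol, where cell outlining conceals it. Apparent eGFP lifetime can fall from approximately 2.0 to 0.7 ns, resembling very strong transfer. A drug-matched donor reference is inadequate because dim or quenched cells contain proportionally more drug light.

The effect is documented only thinly, so test each protocol beforehand. Process wells without cells, untransfected cells and donor-only cells with drug or vehicle, and examine unmasked images in both channels. Estimate the drug's photon fraction, f, as its added counts in untransfected cells divided by total counts in expressing cells. The observed lifetime is approximately (1 − f)τcell + fτdrug. Unless the predicted shift is well below the biological effect sought, block dynamin another way.

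Where possible, confirm the result by acceptor anisotropy under polarised donor excitation. Genuine transfer reduces both anisotropy and donor lifetime. A shorter lifetime accompanied by higher anisotropy points to immobilised dye.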